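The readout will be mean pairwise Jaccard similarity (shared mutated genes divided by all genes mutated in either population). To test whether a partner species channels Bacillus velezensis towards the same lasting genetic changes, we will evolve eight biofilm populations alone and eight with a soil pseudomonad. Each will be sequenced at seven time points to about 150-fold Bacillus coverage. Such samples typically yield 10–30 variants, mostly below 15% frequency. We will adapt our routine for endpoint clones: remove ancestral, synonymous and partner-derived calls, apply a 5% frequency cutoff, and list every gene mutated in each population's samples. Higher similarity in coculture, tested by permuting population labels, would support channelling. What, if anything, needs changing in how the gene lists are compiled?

I want the lists to represent lasting genetic changes, so I need to see what actually gets onto them. Removing ancestral and partner-derived calls deals with the obvious sources of false sharing, and dropping synonymous calls is reasonable. Coverage is specified for Bacillus, so the partner doesn't dilute detection. Permuting whole populations also respects the unit of replication.

At 150-fold coverage, 5% is seven or eight reads. That is generally above random sequencing error, though variants near the cutoff will drift in and out of detection. But even if every call is real, does it count as lasting?

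The routine comes from endpoint clones, where each mutation belongs to a lineage that survived to the end. Here I would be pooling seven population samples, with most variants below 15%. A gene that touches 6% once and vanishes would count exactly as much as one that sweeps and stays. With 10–30 variants per sample, minor and potentially transient lineages could easily dominate the lists.

Would that just add noise equally to both treatments? I can't assume so. If both arms fixed changes in the same three genes, lists with ten private transients each would give a similarity of 3/23, while lists with only three each would give 3/9. A partner that merely reduced Bacillus population size or lineage turnover could therefore look like channelling. Conversely, many private transients could bury real convergence. Permutation would test the difference correctly without telling me which process caused it.

So the lists need a persistence criterion, and the time series already supplies the information. Using only the last sample would still admit brief late arrivals. Demanding fixation would discard lineages that coexist stably, as they may in a biofilm, and a high frequency peak alone would admit lineages later lost.

I'll keep the existing filters, but replace the pooled list with one built from trajectories. A gene will count only if a variant in it is present at 5% or more in the final sample and in the preceding one, and has reached a substantial frequency, say 20%, at some point. I'll fix that rule before comparing treatments, then run the Jaccard and permutation analysis on those lists.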